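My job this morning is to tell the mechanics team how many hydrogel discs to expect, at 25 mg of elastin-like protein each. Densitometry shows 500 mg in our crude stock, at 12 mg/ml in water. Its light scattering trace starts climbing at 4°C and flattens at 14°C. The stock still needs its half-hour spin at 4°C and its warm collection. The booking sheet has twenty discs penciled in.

An elastin-like protein just beginning to aggregate can stay mostly in the supernatant, but more pellets as spinning continues. Twenty discs assumes no loss.

Using discs = 500 × recovery / 25, half an hour at roughly 65% recovery allows thirteen, while 2 minutes at roughly 80% allows sixteen, before later losses. I will shorten the spin and avoid urea, since 4 M could block warm collection. These recoveries are borrowed from one construct, so before promising anything I will spin an aliquot and check both fractions by gel for yield and contaminants.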